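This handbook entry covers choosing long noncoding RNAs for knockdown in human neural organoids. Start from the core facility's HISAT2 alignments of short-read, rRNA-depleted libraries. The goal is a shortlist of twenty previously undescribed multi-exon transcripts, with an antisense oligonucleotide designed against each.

1. Run EASTR on every BAM before assembly. Aligners invent introns by splitting unspliced reads between similar nearby repeats, especially in rRNA-depleted libraries. Motif, overhang and replicate filters can all pass them.
2. Remove alignments at the junctions it flags for similar flanks and multiple genomic matches. Otherwise you may target transcript structures that never existed. Repeat overlap alone does not justify removal.
3. Screen the guide annotation too, since it can contain the same errors, and then assemble.
4. Confirm shortlisted junctions experimentally before ordering, because passing does not prove splicing.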